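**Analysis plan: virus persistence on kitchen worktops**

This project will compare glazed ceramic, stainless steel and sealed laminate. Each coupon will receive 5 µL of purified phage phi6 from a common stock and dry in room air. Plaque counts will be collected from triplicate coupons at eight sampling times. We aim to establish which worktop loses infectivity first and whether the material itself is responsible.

**Starting conditions.** Equal doses give unequal coverage when drops spread differently. Coverage governs the persistence of purified feline calicivirus on ordinary glass, where a tenth of the density means about a fifth of the survival time. It likely influences phi6 on worktops as well. We will therefore measure footprints from scaled photographs and tabulate drying time and density, calculated as concentration × volume / footprint.

**Endpoint.** Log titer will be regressed on log time without the time-zero sample. Survival will be the time at which the fit meets a common detection limit, given with its confidence interval.

**Attribution.** If footprints are similar, the original comparison will stand. Otherwise, the materials with the widest and narrowest footprints will be retested with both the original drops and drops prepared at target density × footprint / volume. Recovery will be measured as soon as they dry.

**Decision.** We will assign to spreading the portion of the gap that this adjustment removes. Any remainder at equal recovery will be reported as an effect of drying or material.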